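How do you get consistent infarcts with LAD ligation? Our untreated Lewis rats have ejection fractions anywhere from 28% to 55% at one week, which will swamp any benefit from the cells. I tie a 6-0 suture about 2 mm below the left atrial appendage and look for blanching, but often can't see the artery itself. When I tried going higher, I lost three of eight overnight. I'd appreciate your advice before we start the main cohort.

Your needle probably misses branches in some rats. The artery is buried, so use landmarks: stay at your current level, between the appendage and pulmonary cone, and take a consistent bite about 3 mm wide and 1 to 1.5 mm deep. Look for pallor reaching the apex, poor wall motion and ST elevation. If these are absent, place a wider stitch.

Higher ties cause larger infarcts and fatal arrhythmias. Keep rats warm, reinflate the lungs before closing, and discuss lidocaine with your vet.

Even good surgeons get scatter, so echo before treatment, apply a preset window (say 30 to 45% ejection fraction), randomize by baseline and allow 30% extra animals. If you inject at ligation, use blinded allocation and larger groups instead. Check a few practice ligations with Evans blue first.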